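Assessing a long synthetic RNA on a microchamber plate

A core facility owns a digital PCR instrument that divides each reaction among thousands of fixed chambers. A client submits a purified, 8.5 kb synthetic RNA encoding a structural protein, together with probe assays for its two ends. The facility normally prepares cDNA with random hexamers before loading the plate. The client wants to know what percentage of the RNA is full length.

Load the RNA itself and reverse transcribe inside the chambers. Hexamer priming beforehand puts the ends on separate cDNAs, potentially halving apparent integrity.

Correct for chance sharing by calculating linked copies per chamber as ln[z/(ab)]. Here a and b are the fractions negative for each end, and z is the fraction negative for both. Divide by the mean of −ln(a) and −ln(b) for the intact fraction.

In droplets, this approach can nearly match electrophoresis. However, either workflow can miss regions, and laboratories disagree for unknown reasons, so validate your plates with RNA of known integrity.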